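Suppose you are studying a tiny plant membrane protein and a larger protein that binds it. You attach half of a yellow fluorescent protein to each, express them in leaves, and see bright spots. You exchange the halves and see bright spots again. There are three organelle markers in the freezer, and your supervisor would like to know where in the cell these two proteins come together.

A complex can shine just as brightly in the wrong place as in the right one. Those halves weigh roughly 18 and 9 kilodaltons, and either can cover a small protein's targeting signal. Your two sets of spots may therefore be different organelles. Choosing the lighter tag will not settle matters, because size predicts interference poorly.

So image both pairings against every marker. With three markers of one color, that means six mixes, plus negative and single-fluorophore controls. Score the pairings separately in three experiments, and put them side by side.

You then have two more things to vary. Move the tag to the small protein's other end and repeat. Also titrate expression, starting near an OD600 of 0.1 per strain and imaging at three days, since excess protein can appear in extra compartments or aggregate.

If the answers differ, report them all and seek confirmation with untagged protein. The evidence is too thin to say how often this happens, so let the comparison tell you about your own protein. Never rule out an organelle from one arrangement.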